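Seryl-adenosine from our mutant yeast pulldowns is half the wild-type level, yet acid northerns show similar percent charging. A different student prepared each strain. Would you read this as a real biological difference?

Not yet. Strain and student are confounded, and the northerns argue against a twofold charging defect.

My first suspect is deacylation during the pulldown, since small differences in pH, temperature or time can easily halve the signal. Next is unequal tRNA recovery or digestion. If you digest on the beads in a small volume, ask whether the mutant preps got more beads, since a surplus beyond what binds the probe may reduce product release. The main biological possibility is that the mutant has less tRNA-Ser, which would lower seryl-adenosine without changing percent charging. You can check that on your existing blots by comparing charged plus uncharged signal against 5S rRNA.

If you digest with RNase A, also look at free adenosine from uncharged ends in your existing runs. Less seryl-adenosine with correspondingly more adenosine suggests hydrolysis, whereas a fall in both suggests less tRNA captured or digested.

Then have one student prepare three cultures of each strain side by side, blinded and with shared buffers and identical amounts of RNA, probe and beads. Keep everything near pH 5 and cold wherever possible, match hybridization times and randomize injections. Split each RNA prep between northern and pulldown, and normalize to captured tRNA. Include a deacylated northern control, because serine gives a small shift that is easy to misquantify.

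If the gap disappears, it was handling. If it tracks tRNA-Ser abundance in the input, follow up on expression or stability. If it persists per captured tRNA, search for other aminoacyl-adenosines, since a northern can score mischarged tRNA as charged.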